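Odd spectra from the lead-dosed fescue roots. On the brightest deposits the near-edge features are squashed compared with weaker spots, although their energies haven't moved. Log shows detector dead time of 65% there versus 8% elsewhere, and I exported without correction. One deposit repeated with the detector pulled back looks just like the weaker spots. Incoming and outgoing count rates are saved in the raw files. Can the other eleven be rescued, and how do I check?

Yes, very probably. Dead time flattens the peaks because the detector loses most counts where the signal is highest. Self-absorption looks similar, but pulling the detector back wouldn't have cured it.

1. Re-export, multiplying the Pb counts by incoming over outgoing rate at every energy point, separately for each detector element. Then sum, divide by I0 and normalize. A single factor per scan would just normalize away.

2. Test this on the deposit you repeated. Its corrected spectrum should match the pulled-back one within noise, with no edge-shaped structure in the difference.

3. For the other eleven, plot outgoing against incoming rate for each element. If they follow the same smooth curve and stay within the test deposit's range, that validation should carry over.

4. If the test spectrum stays flat, the incoming counter may be missing events too, or pileup may be moving counts out of the Pb window. Ask the beamline for its dead-time calibration, or use only the least loaded elements.

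Any deposit still squashed after a validated correction may also be self-absorbed, so compare with transmission if you recorded it. Otherwise, leave it out of quantitative fits or remeasure it.

Next time, set the detector distance on the brightest deposit, above the edge, aiming for under about 20% dead time. Thin aluminum foil helps by cutting potassium and calcium counts.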